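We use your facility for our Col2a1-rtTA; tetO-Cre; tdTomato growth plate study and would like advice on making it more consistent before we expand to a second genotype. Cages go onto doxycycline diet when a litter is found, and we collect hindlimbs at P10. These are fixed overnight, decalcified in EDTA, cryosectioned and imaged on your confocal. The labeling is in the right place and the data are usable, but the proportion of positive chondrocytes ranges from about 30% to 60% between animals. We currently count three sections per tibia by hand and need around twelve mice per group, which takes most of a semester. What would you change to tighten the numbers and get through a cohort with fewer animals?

I would change the doxycycline delivery first. Your pups receive it through milk, which probably supplies too little, and exposure depends on the dam's appetite, litter size and when the birth was noticed.

- Check for births daily and dose pups directly, with protocol approval. Give 100 mg/kg intraperitoneally at P0 (10 µl per gram of a 10 mg/ml solution), then keep the dam on 625 mg/kg chow. This is a lung regimen, so pilot it in cartilage against chow alone and 25 or 50 mg/kg subcutaneously at P1 and P3, splitting doses within litters. Choose the lowest that labels consistently, and check tibial length, since tetracyclines can affect growing bone.
- If embryonic labeling is acceptable, starting chow around E16 is easier, although it changes which cells you trace.
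- Keep litters to six to eight pups, and hold transgene copy number and parent of origin constant.
- Count five or six matched central sections, using StarDist or Cellpose in QuPath to segment DAPI nuclei and score tdTomato. Validate against your hand counts.

Before breeding more, split your existing variation by litter, animal and section. Differences between litters point to delivery, while disagreement between sections calls for more sampling. If littermates still differ after direct dosing, check for leakage at the injection site, then suspect mosaic transgene expression and try another breeder.

Sample size scales with variance, so cutting the standard deviation by a third would take you from twelve mice to about six or seven per group. Spread these over at least three litters, with littermate controls for the new genotype.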